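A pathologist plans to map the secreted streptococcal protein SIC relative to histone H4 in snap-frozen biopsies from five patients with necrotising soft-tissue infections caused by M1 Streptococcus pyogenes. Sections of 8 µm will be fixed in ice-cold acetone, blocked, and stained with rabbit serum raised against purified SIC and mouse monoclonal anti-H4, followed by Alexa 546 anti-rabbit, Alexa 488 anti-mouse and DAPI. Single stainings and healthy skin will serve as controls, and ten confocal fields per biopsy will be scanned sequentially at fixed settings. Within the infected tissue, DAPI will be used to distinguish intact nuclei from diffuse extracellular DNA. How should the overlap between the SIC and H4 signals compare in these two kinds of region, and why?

Consider a SIC molecule just after secretion. It is an acidic protein in extracellular fluid, with an affinity for cationic host proteins. Histones in a living cell are out of its reach, behind the plasma membrane and nuclear envelope. Where cells have died or neutrophils have released extracellular traps, it meets exposed, strongly basic H4 and can bind.

Snap-freezing stops it there. Sectioning opens nuclei, and acetone precipitates proteins without cross-linking them, so some SIC could move during staining. To erase the contrast, however, much of it would have to redissolve and settle in nuclei. Anything released is greatly diluted and washed away, making slight signal loss more likely.

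The antiserum could also mark something other than SIC. M1 streptococci carry Fc-binding surface proteins, and necrotic tissue can be sticky, neither of which healthy skin tests. Bacterial binding should appear mainly as coccus-sized dots and chains, though. To create the whole pattern, background would have to rival a serum raised against purified, abundantly secreted protein and follow the extracellular chromatin. That is less likely than real staining, and preimmune serum on an adjacent infected section would check it.

You should see clearly greater SIC and H4 overlap in regions of diffuse extracellular DNA, probably in patches near bacteria, while intact nuclei show H4 with little or no SIC. The reason is that SIC can reach histones only once they are released or exposed. This would be consistent with binding in the tissue, although confocal overlap alone cannot prove molecular contact.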